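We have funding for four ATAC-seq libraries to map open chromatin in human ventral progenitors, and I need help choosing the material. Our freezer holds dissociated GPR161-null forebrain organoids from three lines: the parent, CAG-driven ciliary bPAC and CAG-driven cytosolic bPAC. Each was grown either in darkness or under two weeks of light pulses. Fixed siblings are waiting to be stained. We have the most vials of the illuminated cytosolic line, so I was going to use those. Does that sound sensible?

The ventral cells in your vials arise because GPR161 loss weakens the cAMP brake on Hedgehog signalling. Prolonged cAMP elevation restores that brake in these organoids, whether supplied by forskolin or by bPAC in either compartment. Your plentiful cytosolic samples have therefore had a dorsalising treatment, and their libraries could largely describe dorsal chromatin. Use the parental mutant, lit or dark, and skip both illuminated bPAC lines. The size of the depletion is not well established, so stain the siblings for NKX2.1 and NKX2.2 and confirm that your chosen batch is rich in ventral cells before thawing it.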